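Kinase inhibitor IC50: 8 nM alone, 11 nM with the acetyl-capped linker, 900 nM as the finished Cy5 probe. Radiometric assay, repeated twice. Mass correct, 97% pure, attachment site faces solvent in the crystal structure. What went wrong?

The Cy5 itself is the likely culprit, since the capped linker is tolerated. Even at a solvent-facing site, a bulky, hydrophobic dye acts as part of the ligand and can clash with the surrounding protein or fold back onto the inhibitor.

First exclude aggregation or loss to plastic, which repeats would reproduce. Check the stock concentration by absorbance, dilute in DMSO, and rerun with 0.01% Triton X-100 in low-binding plates. Restored potency means a handling problem, and an enlarged shoulder near 600 nm in buffer suggests aggregation.

If it stays weak, try a rhodamine such as Alexa488 on your existing linker, since changing dye family may restore binding. If you need far-red, use a longer linker, such as PEG4 to PEG8, and sulfo-Cy5. If yours is already sulfonated, its charge may be the problem, so try a small neutral BODIPY. For live cells, choose BODIPY or silicon rhodamine, since sulfonated dyes, including Alexa488, barely enter. Any of these can also cost potency, so assay each beside the parent.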